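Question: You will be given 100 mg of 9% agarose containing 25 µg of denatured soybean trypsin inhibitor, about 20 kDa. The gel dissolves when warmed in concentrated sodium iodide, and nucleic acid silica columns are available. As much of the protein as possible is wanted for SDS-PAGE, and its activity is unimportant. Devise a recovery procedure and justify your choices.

Model answer: The task invites us to borrow a procedure, heating included, from a different class of molecule. Conditions harmless to the original target may alter the new one, so that it still attaches to a support but can no longer be freed.

DNA tolerates the warm melt, but protein possibly oxidises and becomes crosslinked. A straight copy of DNA gel extraction therefore gives a poor yield even when little escapes the column, and the silica may wrongly be judged useless for protein.

Since the largest loss appears to be failure to elute, the key choice is to include a thiol before heating. Reductant in the eluent alone does not suffice. Add 1 mL of 7.5 M NaI and 0.4 mL of 3.75 M NaCl, giving 5 M and 1 M for good binding, and 0.6% agarose. Adjust to just below pH 5, which helps a small protein somewhat. Add about 15 µL of fresh β-mercaptoethanol, roughly 1%, and only then warm until the slice dissolves. Load in portions, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris at pH 8.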